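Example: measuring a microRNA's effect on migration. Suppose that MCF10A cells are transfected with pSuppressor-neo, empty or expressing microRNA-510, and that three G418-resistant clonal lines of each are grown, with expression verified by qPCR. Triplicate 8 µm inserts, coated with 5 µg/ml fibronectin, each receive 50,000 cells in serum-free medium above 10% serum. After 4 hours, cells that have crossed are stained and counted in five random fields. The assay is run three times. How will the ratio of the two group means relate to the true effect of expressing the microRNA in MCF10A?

Each clonal line descends from one cell, so its motility reflects that founder and its plasmid insertion site as well as the microRNA. MCF10A cultures are heterogeneous, and with one clone per group an unusually motile founder could easily pass for a treatment effect. Here, however, each group contains three clones, and both groups undergo the same transfection, G418 selection and cloning. Any general effect of that history is shared, while insertion sites and founder traits have no evident reason to favour one construct.

What remains is chance variation. As a rough illustration, if clones differ in migration by 20 to 30%, averaging three per group leaves a standard error of about 15 to 25% on the ratio. That could obscure or imitate a 1.2-fold effect, but would seldom create a twofold one. A large false effect would need either one extreme clone, which would stand out in the individual results, or several independent clones deviating in the same direction, which is much less likely. Repeating the assay reduces measurement noise, although it does not reduce this clonal component.

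A difference in proliferation could also alter the counts without altering movement. Four hours is only a small fraction of a cell cycle, however, and equal numbers are seeded in serum-free medium. Even a substantial growth difference would change the counts by only a few percent.

The ratio of the microRNA-510 mean to the empty-vector mean should therefore be a reasonable estimate of the true effect on serum-directed migration across fibronectin-coated inserts, at the expression levels achieved. It may fall somewhat above or below the true value, but no substantial systematic inflation or reversal is expected. A clear difference shared by the three expressing clones can be attributed to the microRNA, with its uncertainty calculated from the three clone means per group.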